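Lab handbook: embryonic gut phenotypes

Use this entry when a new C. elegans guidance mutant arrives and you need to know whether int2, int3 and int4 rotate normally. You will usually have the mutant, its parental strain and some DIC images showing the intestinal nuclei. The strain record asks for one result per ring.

1. Label intestinal and general membranes in different colours, because unrotated cells can hold dorsal/ventral nuclei that disguise severe defects.
2. Image every eight minutes from before 340 minutes, because recognising reversed turns requires knowing which cell began on the right.
3. Reslice transversely at 395–440 minutes. Find the ventral neurons and the hypodermis between the dorsal muscles, since these mark the midlines.
4. Accept rotation only when both boundaries have moved the same way, leaving dorsal and ventral cells, because single edges can shift without rotation.
5. Record direction separately, since only clockwise, viewed from the anterior, is normal.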